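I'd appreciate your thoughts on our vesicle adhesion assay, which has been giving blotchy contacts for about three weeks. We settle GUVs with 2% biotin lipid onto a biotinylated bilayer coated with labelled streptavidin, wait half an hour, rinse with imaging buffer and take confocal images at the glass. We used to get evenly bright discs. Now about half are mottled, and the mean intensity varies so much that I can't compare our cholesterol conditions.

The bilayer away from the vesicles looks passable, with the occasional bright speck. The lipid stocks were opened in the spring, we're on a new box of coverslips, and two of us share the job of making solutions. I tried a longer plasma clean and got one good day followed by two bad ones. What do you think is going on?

I'd first suspect an osmotic mismatch at the rinse. If the imaging buffer is more concentrated than the solution the GUVs settled in, by several tens of mOsm/kg or more, they lose water, and some collects in pockets under the contact, displacing streptavidin. Pockets stretch the bonds and drive them aside intact, so they can leave dark holes even where the streptavidin shows no recovery after bleaching. In crowded contacts, expect the holes to be small and mostly near the edge. Two people making solutions could explain the good and bad days, and a decent surrounding bilayer makes the glass less likely.

Measure the osmolarity of the GUV sucrose, settling solution and imaging buffer, including both people's batches. Then image the same contacts just after settling, at 30 minutes and after rinsing. Mottling that follows the rinse implicates the buffer, while mottling that develops during the wait suggests evaporation. A z-stack with a GUV lipid dye should show the membrane lifting over the larger dark patches. The fix is to share one batch of each solution, match them within about 5 mOsm/kg and cover the chamber. Measure the harvested GUV suspension too, since it can concentrate during electroformation. Without an osmometer, try rinsing with the settling solution itself.

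If contacts are patchy from the outset, check the bilayer and protein next. Defects would be there before the GUV lands, and poor lipid recovery after bleaching would indicate incomplete fusion. Compare another coverslip lot using fresh small vesicles, and never let the surface drain. The specks may be aggregates, so spin the streptavidin at about 15,000 g for ten minutes, and wash out unbound protein well.

Third come the lipids. Old unsaturated stocks oxidise, and cholesterol mixtures containing saturated lipid can phase separate. Look for domains in free GUVs and check whether mottling tracks composition. If the other checks come up clean, open fresh stocks.

I wouldn't compare cholesterol conditions using the affected runs, because keeping only the even discs could bias the result. Repeat them side by side on three days, dividing each contact's background-subtracted intensity by that of the nearby bilayer, and record the fraction mottled as a quality check.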